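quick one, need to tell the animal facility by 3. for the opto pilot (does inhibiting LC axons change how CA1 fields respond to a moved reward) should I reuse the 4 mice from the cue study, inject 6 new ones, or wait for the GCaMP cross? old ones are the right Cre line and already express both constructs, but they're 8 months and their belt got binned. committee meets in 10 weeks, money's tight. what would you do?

Reuse the four. Eight months is fine for a pilot, and they're your only comfortable route to data in ten weeks. New injections need roughly six weeks for good LC axon expression, leaving little slack, and the cross will take longer still.

The catch is the belt. Any replacement will be novel, and novelty engages the LC, so testing too early would mix that with the response to the moved reward. Even once familiar, a second belt may leave fields mostly following the reward, with little room for an increase. That varies between labs, so check with an initial control switch.

- This week, check windows, GCaMP health (few filled nuclei) and running, and confirm that your protocol allows reuse.
- In weeks 2 and 3, train daily on the new belt with a fixed reward, until licking is anticipatory and maps are similar across days.
- In weeks 4 to 7, run that check, then aim for three inhibition and three control switches per mouse, counterbalanced, with a masking light throughout. Include inhibition without a reward move.
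- Keep weeks 8 to 10 for analysis and histology.

Four mice can show feasibility and a large effect, but a null won't mean much, and the full study will need opsin-negative controls and ideally mice on their first belt. If fewer than three pass this week's checks, inject the six straight away.

Tell the facility you're keeping the four and will confirm within a week whether you need six more.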